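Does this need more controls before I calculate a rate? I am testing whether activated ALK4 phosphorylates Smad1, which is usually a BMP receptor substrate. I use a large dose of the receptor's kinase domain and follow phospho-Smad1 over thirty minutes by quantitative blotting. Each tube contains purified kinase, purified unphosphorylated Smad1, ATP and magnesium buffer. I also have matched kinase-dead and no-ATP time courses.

Go ahead and calculate it. In tissue, excess activated receptor can reduce existing BMP signal, probably by occupying a shared type II receptor, so the net change can conceal direct phosphorylation. Your purified reaction contains no BMP receptor, shared partner or starting signal, so that cannot happen.

Subtract the no-ATP background, confirm that the bands are within the linear detection range, and fit the early, straight part of each time course. If the kinase-dead control stays flat, report the slope as the relative rate of direct phosphorylation in vitro.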